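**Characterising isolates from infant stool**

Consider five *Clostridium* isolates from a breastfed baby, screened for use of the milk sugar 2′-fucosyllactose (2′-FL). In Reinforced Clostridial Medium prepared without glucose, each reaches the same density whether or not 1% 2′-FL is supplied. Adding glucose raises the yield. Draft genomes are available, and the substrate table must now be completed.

Repeat the assay with yeast-Casitone medium alongside, and measure 2′-FL disappearance chromatographically. Reinforced Clostridial Medium can conceal consumption that appears in yeast-Casitone, however well glucose controls grow. This effect is documented only narrowly, so test each isolate. Substrate loss with growth or fermentation above the no-sugar control, in either medium, establishes use.

Before taking negatives into additional media, inspect their genomes for both a signal peptide on any GH95 fucosidase and a fucosyllactose transporter. The fucosidase gene casts suspicion on the medium chiefly when at least one is present.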